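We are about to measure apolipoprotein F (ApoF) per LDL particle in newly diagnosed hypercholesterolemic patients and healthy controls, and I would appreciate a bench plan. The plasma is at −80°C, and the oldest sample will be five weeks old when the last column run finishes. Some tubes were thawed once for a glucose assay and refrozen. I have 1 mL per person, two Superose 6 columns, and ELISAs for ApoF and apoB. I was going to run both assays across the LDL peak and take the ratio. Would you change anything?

Your plan suits these samples. LDL fractions underestimate bound ApoF when plasma has been frozen for many months, because the protein slowly comes off LDL and appears at about 96 kDa. For such material, the two peaks have to be added together. Your oldest sample will be only five weeks old, and the profile withstands at least two months at −80°C and several freeze-thaw cycles. Neither the storage nor the glucose assay calls for a correction.

1. Thaw the plasma and measure its lipids first, since filtration can remove as much as half of the triglyceride.
2. Pass it through a 0.45 µm filter, which causes no detectable loss of ApoF.
3. Apply 500 µL to the two columns joined in series and collect 1 mL fractions. Alternate patients and controls in the run order.
4. Measure cholesterol to locate LDL.
5. Assay ApoF and apoB throughout that peak, including enough neighboring fractions to see its edges. End it at the valley before the 470 kDa HDL-associated ApoF, which should not be counted.
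6. For each protein, multiply concentration by fraction volume and total the amounts over the same complete LDL peak.
7. Convert both totals to moles and calculate **ApoF per particle = LDL-peak ApoF / LDL-peak apoB**. This works because each LDL particle has one apoB molecule.
8. If you also want the plasma concentration of LDL-bound ApoF, divide its amount by 0.5 mL.

When setting up the columns, assay one complete profile against unfractionated plasma to confirm that ApoF losses are below about 10%. As a rough guide, controls should have around 1 µg/mL bound to LDL, and hypercholesterolemic patients may carry about twice as much per particle. Anyone with high triglycerides may have none detectable. Compare the groups using the ratios as measured, and state the storage time in your methods.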